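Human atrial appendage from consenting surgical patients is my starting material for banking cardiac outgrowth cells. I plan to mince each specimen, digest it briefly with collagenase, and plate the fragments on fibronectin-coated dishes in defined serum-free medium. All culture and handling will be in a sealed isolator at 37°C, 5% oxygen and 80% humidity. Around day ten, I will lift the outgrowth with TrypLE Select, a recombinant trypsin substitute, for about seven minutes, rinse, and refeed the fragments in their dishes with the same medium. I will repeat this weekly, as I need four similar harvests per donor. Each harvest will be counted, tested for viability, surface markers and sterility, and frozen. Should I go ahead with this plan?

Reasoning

The first harvest looks straightforward, so the question is whether the same dishes can deliver three more. Five percent oxygen is close to tissue levels, and small fragments under shallow medium should tolerate it. Eighty percent humidity drives roughly four times the evaporation of ninety-five percent, but lidded dishes and routine medium changes should keep that manageable. Later harvests could drift towards fibroblasts while keeping good counts and viability, though our surface markers give us some view of that.

The repeated enzyme step deserves more thought. TrypLE is gentle on cells, and rinsing dilutes it enough that the absence of serum inhibitors should not cause continuing digestion. During those seven minutes, however, it cleaves proteins after lysine and arginine wherever it can reach them. That includes the fibronectin coating and the attachments holding each fragment down, and we will also be removing the surrounding cells that help to anchor it.

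In serum-containing culture this damage is easily overlooked, because fresh medium supplies fibronectin and vitronectin that recoat the plastic. A defined serum-free medium generally does not. The fragments make some matrix themselves, but we cannot assume that they will rebuild a surface within a week, especially when we strip it again at every harvest. Outgrowth needs a fragment to stay in contact with something its cells can crawl onto. We therefore risk a good first harvest followed by floating fragments and shrinking yields. That would look just like exhausted tissue or a poor donor, and testing the harvested cells would not tell us the difference.

We should change the refeeding step before banking. The loss of attachment is a likely enough risk to act on, although its size is uncertain. After each harvest, we should move the fragments to freshly fibronectin-coated dishes and let them attach in a small volume of medium. We should also take the first donor through all four harvests, confirming comparable yields and markers, before committing further specimens.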